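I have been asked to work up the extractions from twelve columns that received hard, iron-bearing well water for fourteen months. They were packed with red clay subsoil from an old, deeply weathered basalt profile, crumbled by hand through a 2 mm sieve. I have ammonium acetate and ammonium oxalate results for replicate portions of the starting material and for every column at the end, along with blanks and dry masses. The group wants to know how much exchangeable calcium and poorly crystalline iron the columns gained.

My plan is to subtract the starting pools from the final ones, so I should check that the starting material makes a fair baseline.

It would not if it were freshly crushed rock. New fracture surfaces and clinging fines probably dissolve in both reagents, even after washing, and months of leaching remove that contribution. Fresh basalt can then yield more than weathered basalt, and the difference no longer measures secondary products. In that case I would report only extractable pools and judge treatments against equally leached controls.

These columns, however, hold old clay subsoil that was crumbled by hand. Nothing was milled, and weathering products already dominated the extracts on the first day. There is no temporary reactivity from crushing to wear away, so the ordinary subtraction is appropriate.

1. I will confirm that starting and final samples had the same drying, reagent strength, solid-to-liquid ratio and shaking time, with the oxalate extractions kept in the dark.

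2. I will convert concentrations to mol/L and subtract the matching reagent blank.

3. I will multiply by the extract volume in litres, then by column dry mass divided by subsample dry mass. That gives moles per column, using the packed mass for the starting pool and the recovered mass for the final pool.

4. For each column, I will calculate final minus starting pool, taking calcium from the acetate extract and iron from the oxalate extract.

5. I will report the mean change across the twelve columns, with a confidence interval that includes the uncertainty in the starting value.

The results will be my estimates of the change in exchangeable calcium and poorly crystalline iron, as these reagents conventionally define them. If either is clearly negative, I will read it as a real loss from that soil pool. I can start on the spreadsheet now.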